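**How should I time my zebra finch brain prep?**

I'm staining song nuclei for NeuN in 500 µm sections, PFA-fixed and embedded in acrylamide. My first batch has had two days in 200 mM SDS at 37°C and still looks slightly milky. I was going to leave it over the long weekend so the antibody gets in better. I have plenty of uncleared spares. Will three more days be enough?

You're already at two days, so wash them now. Comparable mouse sections label best after one to two days and less deeply by three, probably through epitope damage. Milkiness can't tell you how they'll stain.

Experience varies between labs, so check in finch. Clear spares for one, two and three days, stain for 18–24 hours, and image identically. Plot mean intensity inside segmented cells minus the mean outside against depth. Pick the time where signal halves deepest while staying bright, since epitope loss can mimic good penetration.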